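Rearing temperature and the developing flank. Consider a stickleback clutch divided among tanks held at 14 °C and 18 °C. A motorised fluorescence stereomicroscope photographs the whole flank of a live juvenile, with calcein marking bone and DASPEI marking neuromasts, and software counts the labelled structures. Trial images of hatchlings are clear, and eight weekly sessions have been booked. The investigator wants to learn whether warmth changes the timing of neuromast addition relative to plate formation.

Automation makes it tempting to put every fish through both dyes every week. Calcein tolerates that schedule for about two months, but repeated DASPEI is reported to label stickleback neuromasts unreliably. Software will count an unlabelled organ as missing, making additions seem late and mimicking the normal disappearance of each plate's original neuromast.

Treating both groups alike does not necessarily cancel the error. Slower-growing fish will have had more baths by the time they reach a given stage, so a staining effect could pass for a temperature effect. Allow each fish one DASPEI exposure, as follows.

1. At each temperature, set aside a small group for plate histories and a larger reserve for sampling. Eight and thirty-two fish would serve for eight weeks.
2. House the small group individually from one week after hatching. Stain weekly in 0.2% calcein for 10 minutes, wash twice and photograph under light anaesthesia. Keep these fish out of DASPEI.
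3. Draw four new fish weekly from each reserve, adjusting the dates to span hatching to complete plating. Give calcein and, one or two days afterwards, 0.025% DASPEI for 15 minutes.
4. Rinse, photograph and permanently retire those fish. FITC and Texas Red filters have served on a compound microscope, but confirm that your instrument distinguishes the labels.
5. Record whether each segment contains any calcified plate and whether its neuromasts are absent, confined to the midline or present off it. Locate the midline by the plate ridge or adjacent neuromasts.
6. Compare temperatures at matching plate counts, because length is an inconsistent guide to plate onset.

The resulting neuromast sequence is reconstructed from different animals. The precaution rests on one laboratory's unmeasured observation, and others' findings vary. To see whether it applies in your facility, compare repeatedly stained fish with newly stained siblings of the same stage, at both temperatures and through the entire schedule.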